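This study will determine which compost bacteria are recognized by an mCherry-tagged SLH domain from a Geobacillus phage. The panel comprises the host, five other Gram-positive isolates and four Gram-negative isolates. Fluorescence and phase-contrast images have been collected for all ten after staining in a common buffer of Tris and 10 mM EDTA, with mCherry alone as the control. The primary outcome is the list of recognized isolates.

Scoring these images alone could understate the binding range, because EDTA releases lipopolysaccharide and disrupts S-layers, either of which may carry a ligand. We will therefore split every culture, including Gram-negatives and other expected non-binders, and stain in parallel with and without 10 mM EDTA. Intact, untreated cells will define the range. Isolates labeled only without EDTA will count as binders. "No detectable binding" will require darkness in both portions, and dark isolates lacking an untreated comparison will remain unresolved. How often EDTA hides binding is unknown, so no isolate is exempt.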